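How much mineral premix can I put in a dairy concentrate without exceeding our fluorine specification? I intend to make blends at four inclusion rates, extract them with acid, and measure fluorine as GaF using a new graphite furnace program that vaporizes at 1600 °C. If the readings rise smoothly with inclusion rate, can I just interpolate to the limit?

Each reading comes from GaF forming amid the blend's calcium and phosphate, which rise with your premix. A smooth curve can therefore still be biased.

At 1600 °C, simple solutions of 0.1 mg/L fluoride lose around 20% to 200 mg/L calcium, which barely matters at 1300 °C. Phosphate's overestimate also grows, and sensitivity doesn't improve. Their combined effect in your blends is uncertain.

Measure at about 1300 °C, watching the spectrum for leftover phosphate overlap. Acid suppression survives that change, so dilute toward 0.1 mg/L fluoride, use standard addition, and interpolate from those values.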